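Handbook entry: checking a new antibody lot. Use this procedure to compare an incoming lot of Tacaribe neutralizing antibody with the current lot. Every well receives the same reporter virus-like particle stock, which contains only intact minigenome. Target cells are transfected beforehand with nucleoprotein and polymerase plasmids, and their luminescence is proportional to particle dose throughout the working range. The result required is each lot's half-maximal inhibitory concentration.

1. Keep the usual helper transfection. Helpers can obscure inhibition when a defective genome competes for replication proteins or when signal plateaus. This stock has no competitor, and the readout follows particle dose.
2. Incubate equal particle amounts with serial dilutions of each lot, then add them to targets, so that only antibody varies.
3. Include antibody-free and particle-free wells to define full signal and background.
4. Subtract background, divide by the corrected antibody-free signal, and fit both curves. Compare their midpoints directly, because lost light here reflects blocked entry.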